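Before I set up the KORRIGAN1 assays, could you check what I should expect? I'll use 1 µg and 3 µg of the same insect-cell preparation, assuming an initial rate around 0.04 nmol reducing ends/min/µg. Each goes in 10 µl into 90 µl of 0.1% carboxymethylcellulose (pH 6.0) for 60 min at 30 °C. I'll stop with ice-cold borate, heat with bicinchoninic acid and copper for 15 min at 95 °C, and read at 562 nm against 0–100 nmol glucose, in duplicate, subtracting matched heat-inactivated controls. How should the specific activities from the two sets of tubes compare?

At the assumed rate, 1 µg produces 0.04 × 60 = 2.4 nmol of reducing ends, and 3 µg produces 7.2 nmol. These give equal specific activities provided that both the reaction and the detection remain linear.

Substrate depletion is the first possible limit. Each tube contains 90 µg of carboxymethylcellulose, or roughly 400 nmol of glucose units at a typical degree of substitution. The two doses therefore cleave about 0.6% and 2% of the linkages. Carboxymethyl groups protect many bonds, so the usable pool is smaller, but a large shortfall would require only a few percent of linkages to be cleavable. For ordinary assay-grade material, slight curvature at 3 µg is possible, while a plateau is unlikely. Both sets also start at the same substrate concentration, so being below enzyme saturation affects them equally.

Detection is the second possible limit. Both yields lie in the bottom tenth of the standard range, so exhausting the colour reagent is not a concern, and the BCA method is sensitive enough for a few nanomoles. Several standards should fall between 0 and 10 nmol, so that any flattening near 100 nmol does not distort the fitted slope.

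Protein also reduces copper, and the polymer brings its own reducing ends. These backgrounds can be appreciable, but heat-inactivated controls matched to each dose contain both. Subtraction removes them, leaving somewhat greater relative scatter at 1 µg.

The two sets should therefore give essentially the same specific activity, about 0.04 nmol/min/µg, or 40 nmol/min/mg, in glucose equivalents. The 3 µg tubes should show about three times the blank-corrected signal of the 1 µg tubes, and the assay can go ahead as planned.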